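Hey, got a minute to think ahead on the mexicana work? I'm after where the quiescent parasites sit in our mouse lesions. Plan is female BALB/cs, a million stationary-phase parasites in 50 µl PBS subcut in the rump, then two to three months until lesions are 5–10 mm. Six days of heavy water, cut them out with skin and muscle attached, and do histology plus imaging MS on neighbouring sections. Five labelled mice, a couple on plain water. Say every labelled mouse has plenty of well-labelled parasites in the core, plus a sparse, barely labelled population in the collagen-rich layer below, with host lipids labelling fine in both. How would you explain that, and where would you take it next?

Deuterium passes from body water into precursors and then into newly made lipids. Labelled host lipids in both layers show that it arrived and survived processing, so poor access cannot explain the contrast.

Parasite lipid could, however, outlast its maker: organisms that died before labelling would leave an unlabelled signal. Such remnants would have to supply most of the deep signal in all five mice, which is unlikely if neighbouring sections show intact amastigotes there. At the detector, sparse parasites give weak isotope peaks that could be lost in noise. Recovering the natural isotope envelope in equally faint pixels from the plain-water mice would dispose of that concern.

The large subcutaneous inoculum might also influence where parasites settle. After two to three months, though, it cannot by itself explain why they make so little lipid over six days. It bears on how widely the location generalises, without undermining the finding in these lesions.

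The best explanation is an active population in the core and a quiescent or very slowly growing one in the collagen-rich layer, plausibly reflecting different host cells, nutrients or immune pressure. The next step is to confirm viability by microdissection and outgrowth, then use longer labelling to distinguish slow synthesis from arrest, and immunostaining to identify the host cells. After that, drug treatment, for example with miltefosine, followed by withdrawal and relabelling would test whether this population preferentially survives and seeds relapse.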